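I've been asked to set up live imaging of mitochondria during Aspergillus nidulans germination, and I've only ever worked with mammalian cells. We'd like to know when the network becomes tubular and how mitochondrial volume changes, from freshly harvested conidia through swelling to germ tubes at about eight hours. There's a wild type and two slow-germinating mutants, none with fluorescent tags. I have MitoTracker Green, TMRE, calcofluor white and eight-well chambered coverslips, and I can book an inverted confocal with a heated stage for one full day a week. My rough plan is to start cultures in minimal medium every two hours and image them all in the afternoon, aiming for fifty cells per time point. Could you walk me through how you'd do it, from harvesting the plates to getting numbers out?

Your staggered plan is sensible, but spend the first day piloting the staining. Dormant conidia take up dyes poorly, so improving uptake can masquerade as mitochondrial growth.

1. Harvest equally aged plates, about three days old, in 0.01% Tween 80 in a safety cabinet. Filter through Miracloth, wash twice and count. Keep the conidia cold in water.
2. Seed about 30,000 per well in 300 µL of minimal medium with any required supplements, at 37 °C. Germlings usually stick, but early stages may need concanavalin A coating.
3. Set up 0, 2, 4, 6 and 8 hours, adding 10 for the mutants. Use one chambered coverslip per strain and offset starts to allow for imaging time.
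4. Stain for the final 30 minutes with MitoTracker Green, testing 100 to 500 nM, then rinse gently. Stain time zero in water. Use 50 nM TMRE separately to assess membrane potential, on which its signal depends too strongly for measuring volume.
5. Add calcofluor at about 2 µg/mL just before imaging, because prolonged exposure disturbs wall growth.
6. Use a 60x or 63x oil objective, roughly 80 nm pixels and 0.2 to 0.3 µm steps, with low, fixed laser power. Choose fields in brightfield to avoid favouring bright cells.
7. Segment in 3D with Fiji's Mitochondria Analyzer, using consistent settings. Record mitochondrial volume, its fraction of cell volume, branch length and sphericity. Define "tubular" from the pilot, then score blind. Volumes are comparative, since tubule widths approach the resolution limit.

Fifty cells per point is plenty, repeated with three independent harvests as your replicates. Record the unstained fraction, and compare strains by both time and stage to distinguish mitochondrial defects from slow germination.

If early conidia won't label, begin measurements at swelling. For a trustworthy time zero, or to follow individual cells, you'd want strains expressing matrix-targeted GFP.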